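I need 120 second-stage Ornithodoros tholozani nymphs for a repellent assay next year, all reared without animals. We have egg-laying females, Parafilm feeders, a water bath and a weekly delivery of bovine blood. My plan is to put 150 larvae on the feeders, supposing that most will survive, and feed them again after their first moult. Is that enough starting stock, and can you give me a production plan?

You can't size the batch from survival, because a living larva may never feed or moult. The first meal is your main risk: experience at the bench is that these larvae feed poorly through film. Immerse them in blood instead. This sustains successive generations from one source population of your species, though it has not been shown superior in a like-for-like comparison.

1. Keep hatchlings in the dark at 25°C and 80% relative humidity until they are 14–32 days old.
2. Obtain heparinized bovine blood that is PCR-negative for *Borrelia*, and use it within a week of collection.
3. Start with a few 1.5 mL conical tubes, each containing five larvae in 100 µL of blood. Stand them in a 35°C water bath overnight and note the hours.
4. Draw off the blood, rinse the larvae three times with phosphate-buffered saline, and dry them on tissue.
5. Return each engorged larva to the incubator in its own tube, with two lid holes covered from inside by breathable tape. Offer the unfed ones another meal a week later.
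6. Record engorgement, deaths and moults against the number exposed. Expect fewer than a tenth to die on average.
7. Prepare Parafilm for the resulting nymphs. Extract lipids from acaricide-free dog hair in 2:1 chloroform and methanol and coat the tick-facing side, with the solvent fully evaporated in a fume hood before use. Stay with one hair source as a precaution.
8. Perforate the film with a 23-gauge needle. Feed five first-stage nymphs at a time over 1.5 mL of blood at 37°C for an hour, and count those that moult again.

Divide 120 by the pilot's yield of second-stage nymphs per larva exposed. If that yield were one half, for example, you would need 240 larvae. Set your starting stock from this calculation, add a reserve, and give the whole batch its first meal by immersion.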